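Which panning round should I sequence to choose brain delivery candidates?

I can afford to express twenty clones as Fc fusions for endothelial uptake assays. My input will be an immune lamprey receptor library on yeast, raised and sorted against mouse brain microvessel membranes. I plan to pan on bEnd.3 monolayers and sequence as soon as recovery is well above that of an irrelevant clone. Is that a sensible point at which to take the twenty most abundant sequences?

That rule could spend your budget on matrix binders. A pool like yours can initially give about three times the recovery on decellularized matrix that it gives on live cells. Beating an irrelevant clone only shows that something in the well is being bound.

Put a matrix subtraction ahead of every panning round, including round one. Grow bEnd.3 to about 90% confluence, give them 4–6 days with 5% dextran sulfate (about 500 kDa), decellularize without enzymes, and verify that matrix remains. At 4°C, block this plate and a normal confluent monolayer for 30 minutes in PBS with 1% BSA. Rock 0.85 × 10⁶ induced yeast per cm² on the matrix for two hours. Collect unbound yeast with two washes and move them immediately onto the cells for two hours of rocking. Wash three times and recover what stays.

For each surface, divide yeast recovered by yeast applied. Cells can lead more than tenfold within three rounds, though how much of that is owed to subtraction has not been measured. Pick your twenty from a round in which cells clearly beat matrix.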